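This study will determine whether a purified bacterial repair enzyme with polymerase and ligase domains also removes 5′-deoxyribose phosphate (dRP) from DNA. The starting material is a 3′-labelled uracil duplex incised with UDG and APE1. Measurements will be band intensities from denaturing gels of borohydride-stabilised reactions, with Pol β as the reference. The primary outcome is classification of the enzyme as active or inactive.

The conventional first analysis would compare both enzymes without metal or nucleotides, since lyase chemistry requires neither. We will not assign inactivity on that basis. Incision leaves a one-nucleotide gap, which Bacillus subtilis LigD, unlike Pol β, must have filled before release is detectable. Whether other enzymes share this requirement is unestablished.

Our primary contrast will therefore be gapped against filled DNA. Incised DNA will receive 0.6 mM MnCl₂, without excess EDTA, plus no nucleotide, 10 µM templated dNTP or 10 µM templated NTP. A fully paired nick bearing a dangling dRP, generated by UDG from an extra 5′-phosphorylated deoxyuridine, will be tested without nucleotides, with and without manganese.

Release will be calculated as P/(P + S), where P sums the 5′-phosphate, adenylated and ligated products and S is remaining dRP substrate. Matched enzyme-free lanes will correct for spontaneous loss and uncut DNA. Ligated material must resist alkali.

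Release confined to filled conditions will be classed as filling-dependent activity, provided tag removal shifts the borohydride-trapped adduct. Metal dependence will be judged only on the pre-filled nick.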